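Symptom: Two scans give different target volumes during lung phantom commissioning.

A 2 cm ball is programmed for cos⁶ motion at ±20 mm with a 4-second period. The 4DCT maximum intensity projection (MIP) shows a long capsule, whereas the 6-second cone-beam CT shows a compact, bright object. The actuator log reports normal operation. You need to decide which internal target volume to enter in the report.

Likely cause: The fast-scan envelope has collapsed. The ball spends much of its time at exhale, and its other positions register in too few views to contour, even over a complete breath. The change is sudden. Agreement holds through ±10 mm, but from ±15 mm only about 1.2 times the ball's volume remains.

Check: With diameter d and amplitude A, compute V = πd³/6 and the swept volume, V + πd²A/2. Expect a MIP approaching 17 cc and a fast contour around 5 cc. Threshold both at −600 HU, clear artifacts in the same lung window, and register on the motionless phantom body. Dice overlap of about 0.3–0.5 supports the diagnosis. Brightness does not show that a contour is complete.

Remedy: Acquire a 60-second scan. If it lies within about 1 cc of the MIP, report the MIP volume and flag the fast contour as incomplete. Trying other reconstruction algorithms will not restore the path.

Limits: These boundaries come from narrow phantom evidence. For another diameter or scanner, raise the amplitude in small increments to locate the drop.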